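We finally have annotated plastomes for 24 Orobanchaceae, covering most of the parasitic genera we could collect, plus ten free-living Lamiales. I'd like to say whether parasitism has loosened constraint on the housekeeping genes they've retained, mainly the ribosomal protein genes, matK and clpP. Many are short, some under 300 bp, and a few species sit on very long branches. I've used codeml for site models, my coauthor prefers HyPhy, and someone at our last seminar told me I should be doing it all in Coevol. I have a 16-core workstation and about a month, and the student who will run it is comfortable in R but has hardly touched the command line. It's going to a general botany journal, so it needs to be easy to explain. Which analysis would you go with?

I would use RELAX in HyPhy on concatenated genes. It directly tests relaxation and gives one easily explained number, with K below 1 meaning weaker selection. It has also been used on parasitic plant plastomes, so reviewers should recognise it.

Make four datasets: small subunit ribosomal genes, large subunit ribosomal genes, matK and clpP. Genes under 300 bp carry little signal alone, while clpP needs separating because it can accelerate dramatically. Include only intact reading frames, treat lost genes as missing data, and align by codon with MACSE. Inspect the clpP exon boundaries and matK starts by eye, since annotation errors there inflate omega.

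Use one species topology, from IQ-TREE on the shared plastid genes, checked against published relationships because long branches can attract each other. Label parasitic branches, including internal ones, as test and the free-living lineages as reference. Any Lindenbergia or Rehmannia belongs in the reference. Run the four tests with Holm correction, then test hemiparasites and holoparasites separately against the same reference, since loss of photosynthesis may matter more than parasitism itself. Do the same for the major well-sampled parasitic clades, keeping the other parasites out of the reference, because one lineage can pull the pooled K above 1 while another is relaxed. If the directions agree, the pooled K is a fair summary. Otherwise, report each clade.

Repeat each fit two or three times to check convergence, and rerun without the longest branches, where synonymous sites may be saturated. Parasitism arose once in the family, so describe the result as an association.

Your student can label branches and run RELAX in a browser on Datamonkey, then read the JSON output into R with jsonlite. Allow two weeks for alignments and the tree, one for runs and one for figures. I would show the tree coloured by lifestyle beside K for each gene group.

A codeml branch model makes a good supplementary check, and a fallback if RELAX is unstable, though higher omega alone cannot distinguish relaxation from positive selection. Coevol is the better choice for asking whether rates covary with a continuous trait such as plastome size, but it adds MCMC diagnostics and explanation that your question does not need.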